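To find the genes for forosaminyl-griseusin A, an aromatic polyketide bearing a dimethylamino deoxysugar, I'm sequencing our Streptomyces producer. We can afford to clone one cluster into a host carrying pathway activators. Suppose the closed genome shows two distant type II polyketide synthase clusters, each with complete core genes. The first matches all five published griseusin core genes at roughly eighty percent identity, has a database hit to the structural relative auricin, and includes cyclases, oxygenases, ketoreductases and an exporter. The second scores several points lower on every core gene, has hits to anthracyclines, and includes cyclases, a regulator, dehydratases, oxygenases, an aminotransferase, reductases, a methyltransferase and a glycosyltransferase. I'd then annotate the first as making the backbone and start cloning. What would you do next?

Eighty percent identity across five griseusin genes makes the first cluster attractive, but the second is only several points behind. Type II core enzymes are conserved across pathways that build similar chains and then tailor them differently, so that margin says little about the final product. The auricin and anthracycline hits may largely reflect the same similarities, so we cannot count them as independent evidence.

Our molecule also needs its sugar. Making forosamine from an activated glucose requires dehydratases and reductases to remove oxygens, an aminotransferase to install nitrogen, and a methyltransferase to methylate it twice. A glycosyltransferase must then attach it. The second cluster has all these enzyme classes, along with cyclases and oxygenases for the aromatic portion. The first, as described, has no way to make or attach an aminosugar. If we moved it into the host, we would risk getting an unglycosylated polyketide at best, since activators cannot switch on genes that were left behind.

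Could the missing genes be an assembly artifact? With a closed genome, that is unlikely enough to dismiss. Could the first cluster make the backbone and borrow its sugar from elsewhere? That is possible, because enzymes encoded far apart share one cytoplasm. Anthracyclines also carry aminosugars, so the second cluster's genes do not prove it makes forosamine. Still, one locus that accounts for the whole molecule is the simpler explanation, though findings are mixed on whether the weaker match carrying the tailoring genes proves to be that locus. Even with a split pathway, cloning the first alone would probably fail to deliver our compound.

We should make the second cluster our cloning candidate, with moderate confidence, and withhold the backbone annotation from the first. Before spending our only attempt, we should inactivate the second cluster's ketosynthase in the producer with an in-frame deletion, sparing the downstream sugar genes, and compare extracts with the parent by LC-MS. Continued production would expose a backbone made elsewhere. Loss of both forosaminyl-griseusin A and its aglycone, which is the likelier outcome, would be our signal to start cloning.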